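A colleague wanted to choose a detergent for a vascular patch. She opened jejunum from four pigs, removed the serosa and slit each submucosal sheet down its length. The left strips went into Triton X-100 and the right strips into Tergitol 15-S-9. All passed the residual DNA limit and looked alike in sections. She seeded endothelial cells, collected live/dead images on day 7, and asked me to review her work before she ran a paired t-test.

The test cannot rank these detergents, even provisionally. Jejunal submucosa has a smooth region beside a wrinkled one, and her slit may have sent one to each bath. Expect endothelial viability after a week to be roughly 40 percentage points higher on smooth tissue, enough to make the poorer detergent win. DNA, histology and collagen can match regardless, and more pigs cut this way would repeat the bias.

She should inspect her offcuts or photographs, then repeat the work as follows:

1. Photograph each new sheet, identify the regions by appearance and cut along their boundary. Record thickness and native DNA.
2. Randomly assign pieces of each region from each pig to both detergents.
3. Culture for at least seven days, since the early leader can fall behind.
4. Calculate Tergitol minus Triton for each pig within each region. Report means and confidence intervals with pigs as replicates, pooling regions only if their differences agree.

Evidence for the size of the regional gap is limited, so she should measure it herself under each detergent.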